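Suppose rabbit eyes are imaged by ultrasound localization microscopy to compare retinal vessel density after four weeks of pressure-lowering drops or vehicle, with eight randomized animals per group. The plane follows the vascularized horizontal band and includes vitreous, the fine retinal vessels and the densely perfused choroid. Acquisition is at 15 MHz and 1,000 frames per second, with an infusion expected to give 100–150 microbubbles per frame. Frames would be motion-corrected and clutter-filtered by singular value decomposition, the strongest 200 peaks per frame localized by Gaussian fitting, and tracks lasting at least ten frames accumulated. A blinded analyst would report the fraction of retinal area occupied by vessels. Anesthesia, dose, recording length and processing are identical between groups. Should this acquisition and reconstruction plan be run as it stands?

For this comparison to work, tracks drawn in the retina must represent bubbles in retinal vessels, with errors unrelated to treatment. Randomization, blinding and matched procedures address handling bias, and motion is corrected. Less secure is the assumption that each selected peak is one isolated bubble.

Taking 200 peaks from 100–150 bubbles admits roughly 50–100 extra peaks per frame. Independent noise scattered over the image should rarely link through ten frames with a tight linking distance, so tracking should remove most of it. However, ten frames last only 10 ms, and sidelobes or interference between neighboring bubbles can persist that long.

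Whether those arise depends on where the bubbles are. The count sounds sparse for the whole plane, but the vitreous is avascular and most bubbles should occupy the thin choroid. At 15 MHz the wavelength is about 100 µm. If 100 bubbles lie along roughly 10 mm of choroid, their average spacing is about one wavelength, so overlap is expected. Gaussian fitting can then return displaced or spurious positions, and ranking by brightness may favor these over faint retinal bubbles. With the retinal vessels at most a few hundred micrometres away, false tracks could enter the retinal region while real ones are lost.

Identical processing would not necessarily cancel this error. Lowering pressure can change choroidal perfusion, and hence crowding, producing an apparent difference in retinal density with no change in retinal vessels. The size of this effect is unmeasured, but it bears directly on the endpoint.

I would not run the plan as it stands. First, use a pilot to lower the infusion until choroidal bubbles are separable, lengthening the recording to recover retinal coverage. Second, replace the fixed quota with an acceptance rule based on noise level and single-bubble shape, then lock those settings for both groups.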